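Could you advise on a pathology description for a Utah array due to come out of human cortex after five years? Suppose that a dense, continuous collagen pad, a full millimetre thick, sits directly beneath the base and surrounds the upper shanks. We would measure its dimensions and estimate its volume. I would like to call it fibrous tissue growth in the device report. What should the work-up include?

Describe it as fibrous growth and measure it as you intend. The origin of collagen becomes a problem when a thin sheet covers the tips of an array from human cortex. Such a sheet can include the person's original pia, which gives a second-harmonic signal just as scar does, and it calls for comparing vessels with a photograph taken before insertion.

Your pad would be dense and a millimetre thick. Pia is a delicate membrane, far too thin to supply that bulk. Even if some were incorporated, finding it wouldn't alter the conclusion that fibrous tissue had grown.

Photograph the device before cleaning, from the side and facing the tips, with a scale in view. Measure thickness outward from the underside of the base at several positions. Multiply mean thickness by the pad's area for an approximate volume, stating whether you subtracted the shanks. Record which shanks it surrounds and how far along them it extends. Then enter it in the report as fibrous growth beneath the base.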